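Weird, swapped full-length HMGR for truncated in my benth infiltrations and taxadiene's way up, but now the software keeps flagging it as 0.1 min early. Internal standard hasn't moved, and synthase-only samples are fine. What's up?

My best bet is that the early peak isn't taxadiene. In benthamiana, HMGR, especially the truncated form, raises an unidentified host compound that elutes about 0.1 min before taxadiene on HP-5ms. It shares m/z 272, 257, 122 and 107, so the software can count it as product even if taxadiene hasn't increased. The steady internal standard and normal synthase-only samples argue against a flow or oven problem. Also, HMGR feeds the cytosolic mevalonate pathway, while native taxadiene synthase draws mainly on the plastid MEP pathway. A real gain is more plausible with a cytosolic synthase, but needs the same checks.

The quickest test is to overlay m/z 122 and 272 with the host compound's distinguishing ions, 218, 203, 175 and 147, in full-scan data. Compare spectra across the peak, especially its leading edge, with your synthase-only peak. Then run wild-type leaves infiltrated with truncated HMGR alone. If the peak appears without the synthase, it isn't taxadiene.

To separate them, slow the ramp to about 3 to 5 °C per minute through that region, or change column, until a roughly equal-area mix of synthase-only and HMGR-only extracts gives two resolved peaks. Integrate only taxadiene, and recheck your full-length HMGR samples too. If they stay merged, report the effect as undetermined. Subtracting the HMGR-only area is unsafe because the synthase might change the host compound's level.

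If the spectrum is clean taxadiene throughout, check loading. Column overload usually moves the apex later, but detector saturation can make the software choose the front of a flat top. Dilute one extract tenfold and run it next to a synthase-only sample. If the retention time comes back, dilute the high samples or use a 1:10 to 1:20 split, and requantify within your calibration range. Diluting with solvent containing internal standard keeps that peak measurable, but you then need to multiply by the dilution factor.

Don't widen the retention window, as that would count the wrong peak. If you need more taxadiene from the plastid synthase, try DXS plus GGPP synthase.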